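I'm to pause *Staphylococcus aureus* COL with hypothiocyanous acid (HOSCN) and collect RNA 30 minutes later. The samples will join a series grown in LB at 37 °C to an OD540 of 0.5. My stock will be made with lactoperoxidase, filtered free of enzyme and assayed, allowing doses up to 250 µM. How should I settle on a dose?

Continued oxidant production in the flask isn't a concern, since the enzyme comes out first.

I do have a capped dose going into a complex mixture. A medium can alter both a chemical and the cells receiving it, so its ingredients won't tell me whether the cap is high enough. That would catch me out if I were choosing on composition: thiol-poor RPMI looks ideal, yet COL barely slows there at 250 µM, for unknown reasons. But my series fixes LB, with the very strain and density at which 135–250 µM gives a recoverable delay of one to two hours.

An ordinary titration will do. I'll split three cultures, add 0, 95, 135, 175 and 250 µM in matched volumes, and follow OD for four hours, expecting to choose about 175 µM.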